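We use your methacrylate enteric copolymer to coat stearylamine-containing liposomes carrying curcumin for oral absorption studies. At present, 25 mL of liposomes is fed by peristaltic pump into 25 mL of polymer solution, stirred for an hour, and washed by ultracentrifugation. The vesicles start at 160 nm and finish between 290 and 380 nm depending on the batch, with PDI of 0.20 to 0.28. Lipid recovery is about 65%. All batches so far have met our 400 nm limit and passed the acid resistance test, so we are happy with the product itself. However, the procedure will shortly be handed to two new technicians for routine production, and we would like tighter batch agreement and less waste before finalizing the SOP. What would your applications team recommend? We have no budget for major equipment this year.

We would keep your process and check two steps: the wash, which is the likeliest source of lost lipid, and the pump feed, which may be causing variable clustering. On your next batch, measure size and lipid before and after centrifugation, and assay the supernatant.

If lipid remains in the supernatant, lengthen the spin. If size rises or material sticks to the tube, reduce the force and let the pellet soak for 30 minutes before resuspending by a fixed method. Should losses persist, try 300 to 1,000 kDa dialysis tubing, confirming that free polymer clears. A small hollow fiber module on your existing pump is faster and better for frequent production.

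If size is already high or variable before washing, compare your feed with a syringe injection over a few seconds into vigorously stirred polymer. Gradual feeding probably lets coated, negative vesicles bind positive ones arriving later, so modest pump increases may change nothing. Mixing must keep pace at your volume, so switch only if size and PDI fall reproducibly.

Standardize pH too, because it controls the polymer's charge and solubility. Hold both liquids within 0.1 unit of your best batches. Then fix the vessel, stir bar, speed, temperature, addition time and submerged inlet position, and calibrate any pump feed by weight, since tubing wears. Once that is steady, try 20% less polymer to reduce waste, watching for aggregation.

Change one thing at a time and repeat the acid and curcumin assays. Have each technician make three batches before setting alert limits, and put a photograph of a properly resuspended pellet in the SOP. If gains are small, 65% recovery is reasonable for a product that consistently passes.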